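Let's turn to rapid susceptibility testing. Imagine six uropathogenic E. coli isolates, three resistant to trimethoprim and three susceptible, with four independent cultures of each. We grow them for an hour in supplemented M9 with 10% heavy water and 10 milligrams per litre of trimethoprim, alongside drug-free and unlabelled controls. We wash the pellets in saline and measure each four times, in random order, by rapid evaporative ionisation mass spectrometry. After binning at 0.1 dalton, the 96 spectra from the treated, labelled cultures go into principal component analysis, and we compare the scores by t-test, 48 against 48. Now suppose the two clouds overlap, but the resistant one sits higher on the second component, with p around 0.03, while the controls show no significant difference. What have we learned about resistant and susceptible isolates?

The detail to notice is 48 against 48. Resistance belongs to the isolate, and we have only three against three, each measured sixteen times. Random run order protects us against drift, but it cannot make those spectra independent.

Is that enough to change the conclusion? Our p-value corresponds to a t of about 2.2. Even a modest correlation of 0.1 among spectra from one isolate would multiply the variance of the mean by 2.5, bringing t down to roughly 1.4. With six isolates, we need about 2.8. One unusual strain, or a few odd cultures counted repeatedly, could produce the whole shift. Nor do the controls rescue us, because significance in one comparison and its absence in another doesn't establish that the two differ.

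So we have not shown that the method distinguishes resistant from susceptible isolates, although it still might. We should average the technical repeats, calculate each isolate's deuterium uptake with drug relative to without, and compare those six values, then test any promising threshold on new isolates.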